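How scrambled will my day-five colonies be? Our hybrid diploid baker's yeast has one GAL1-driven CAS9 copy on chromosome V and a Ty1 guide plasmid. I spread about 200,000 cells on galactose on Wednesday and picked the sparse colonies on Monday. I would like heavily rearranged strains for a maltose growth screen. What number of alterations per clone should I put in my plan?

These colonies probably arise when Ty1 cutting causes a few alterations and also removes the lone CAS9 copy, ending further change. Neighbors that go on cutting mostly die. Expect most picks to lack CAS9 yet carry about three alterations, not counting aneuploidy, so keep them for your screen. Five days buys little over two to four hours of galactose followed by glucose, and costs about a thousandfold in survival. Use the short treatment for further strains. The estimate comes from only one background, so sequence several picks before relying on it.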